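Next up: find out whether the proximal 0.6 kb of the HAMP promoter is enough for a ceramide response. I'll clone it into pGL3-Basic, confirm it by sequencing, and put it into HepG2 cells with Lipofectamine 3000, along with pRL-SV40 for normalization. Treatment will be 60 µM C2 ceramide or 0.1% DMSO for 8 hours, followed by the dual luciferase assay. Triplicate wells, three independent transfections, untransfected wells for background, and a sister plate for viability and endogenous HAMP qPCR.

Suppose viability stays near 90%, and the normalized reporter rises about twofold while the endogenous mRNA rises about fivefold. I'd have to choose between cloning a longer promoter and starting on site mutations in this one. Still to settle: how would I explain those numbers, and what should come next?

The two assays need not give the same fold change. qPCR measures transcript at eight hours, whereas luciferase activity reflects protein accumulated over the preceding hours, including a pool made before treatment. As a rough example, if mRNA climbs steadily to fivefold and luciferase has a half-life of three to four hours, the protein reaches only about threefold. A delayed onset, or higher basal activity from many plasmid copies, could readily bring that to twofold. Distal enhancers or mRNA stabilization might contribute, but the gap does not require them.

The main alternative is that ceramide changes the ratio independently of the insert. Renilla would need to fall by about half relative to general expression, or the backbone or firefly enzyme would need to double its output. With 90% viability and only eight hours of treatment, a Renilla loss that large is unlikely, and it would be visible in the raw readings already collected. Cryptic sites in pGL3-Basic can respond to treatments, but their output is usually small beside an active HAMP promoter in HepG2 cells. The parallel rise in endogenous mRNA also favours a real promoter response. Untransfected wells do not formally test the backbone, so an empty-vector control belongs in the next run.

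The likeliest reading is that the proximal 0.6 kb is sufficient for a ceramide response, with its size muted by reporter kinetics and plasmid context. Whether it accounts for the whole endogenous response remains open. After confirming that raw firefly rises while Renilla stays reasonably steady, site mutation is the better next step. The proximal STAT3 element is the first candidate, followed by the nearby BMP-responsive element. Each construct should be compared with its own DMSO control, alongside wild type and empty vector. A mutation that removes induction while leaving measurable basal activity would both locate the response and exclude a general vector effect. A longer promoter can wait.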